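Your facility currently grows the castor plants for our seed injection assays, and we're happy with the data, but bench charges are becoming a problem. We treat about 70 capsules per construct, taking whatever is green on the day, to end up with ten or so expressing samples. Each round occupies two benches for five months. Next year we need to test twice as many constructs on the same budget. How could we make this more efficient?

I'd start by injecting only capsules about 40 days after pollination, when oil synthesis is fastest. Seeds injected at 30 days or earlier nearly all abort within three weeks, while much older ones have little oil left to make. Ten from 70 is about 14%, and taking whatever is green probably includes many that are too young. Even at 40 days, expect to lose half or more, but getting 30% usable would let you test twice as many constructs with the same number of capsules.

Cultivar and temperature can shift the timing, so in the next round, tag flowers at pollination and inject a reporter at 35, 40 and 45 days, using 15 to 20 capsules per age across several plants. Record size, survival and expression at your usual harvest, since early counts understate losses, then adopt the earliest age giving enough expressing survivors. Any existing records of capsule size could give you a head start.

Next, get more from each plant. Inject all three seeds per capsule if you don't already, counting them as one replicate, and put several constructs on each plant with shared controls. Keeping plants for their later racemes avoids paying for the vegetative months again, though check that the controls stay comparable. Raising seedlings in small pots also delays the need for the second bench.

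If staging doesn't help enough, screen constructs in Nicotiana benthamiana leaves, which takes about a week, and bring only the promising ones to castor. That suits enzyme activity better than seed-specific questions. I'd keep one familiar construct in every round and confirm the improved rate before booking less space.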